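When single adult mouse CD61+ luminal mammary cells are grown for seven days on Matrigel with irradiated fibroblasts, wells that look empty often contain colony-forming cells (CFCs). Expect counting visible organoids to find only about half as many positive wells as replating does. The gap is small for adult basal cells and negligible for fetal mammary cells. Luminal cells therefore rank below basal cells by eye, although the two yield CFCs at similar frequencies. They do differ in output: a typical positive basal clone contains about seven times as many CFCs.

One possible explanation is that many luminal clones are too small to see. Another is that the wells hold undivided founders or dispersed cells that grow on replating. Either way, blinding or replication cannot correct the undercount.

Whether it extends to human cells, other tissues or automated imaging isn't established, so check whenever you compare frequencies in single-cell cultures. Score a pilot set of wells from each population by eye, replate them all, and compare the readouts well by well. Agreement in one population doesn't vouch for another.

This procedure works for mouse mammary cells:

1. Record visible structures on day 7.
2. Harvest every well separately, including those that look empty. Use 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes, and pipette to dissociate.
3. Replate in adherent culture with irradiated fibroblasts, in mammary colony medium containing serum and EGF. Use 5% oxygen together with 10 µM Y-27632. In direct colony assays, this combination detects more basal and fetal CFCs than 20% oxygen without the inhibitor.
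4. Count colonies after 6–7 days. Frequency is the fraction of assayed wells that yield colonies. Note how many gave only one colony, since that could come from an undivided founder.
5. Report output per positive clone separately, correcting for any dilution. Give medians and distributions, because outputs vary widely.

Replating measures cells that yield CFCs after culture. Expect these to be 1.5 to 3 times as frequent as cells that form colonies directly, so assay freshly sorted cells for pre-existing activity. Stem cell claims require transplantation. Visible luminal organoids contain gland-repopulating cells less often than basal ones, and whether empty-looking wells contain any isn't established.

If the pilot readouts agree closely in every population, inspection is adequate for estimating CFC-yielding frequency in your setup. If empty-looking wells yield colonies often enough to change the comparison, measure that frequency by replating. Without the check, report only the frequency of visible organoid formation.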